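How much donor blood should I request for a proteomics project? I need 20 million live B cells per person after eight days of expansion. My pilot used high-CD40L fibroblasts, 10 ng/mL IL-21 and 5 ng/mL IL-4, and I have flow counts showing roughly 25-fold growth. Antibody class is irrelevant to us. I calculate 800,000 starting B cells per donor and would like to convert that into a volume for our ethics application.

Settle the medium before fixing the volume, because your IL-4 may be inflating the request. Although often added for survival, it can lower viability in IL-21 cultures, especially on high-CD40L feeders. Losing around half the yield is plausible. As you only need cells, start with 10 ng/mL IL-21 alone.

Check this in several donors using randomised replicate wells with zero or 5 ng/mL IL-4. Cross those with two feeder densities and a lower-expressing line if you have one. Count live B cells on day 8, and compare feeders separately in each medium. Merely reducing IL-4 to 1 ng/mL may leave the penalty in place. Your present feeders may be excellent once it is gone.

Confirm the winner in new donors, since variation between people and feeder lines is poorly characterised. Then calculate

blood volume in mL = 20,000,000/(F × C × R).

Here F is a conservative confirmed fold expansion, C is the number of B cells you isolate per mL, and R is the fraction recovered at harvest. Doubling F halves the blood you need.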